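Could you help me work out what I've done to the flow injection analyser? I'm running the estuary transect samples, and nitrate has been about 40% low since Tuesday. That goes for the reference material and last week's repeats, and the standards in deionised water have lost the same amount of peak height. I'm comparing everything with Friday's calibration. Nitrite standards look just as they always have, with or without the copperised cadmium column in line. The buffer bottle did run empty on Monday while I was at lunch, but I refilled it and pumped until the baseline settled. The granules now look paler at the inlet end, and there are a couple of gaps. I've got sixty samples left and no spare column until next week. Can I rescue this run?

Yes, very probably. The column almost certainly drew air when the buffer ran out, leaving oxidised cadmium and channels. Normal nitrite peaks show that only reduction is failing, and you can regenerate the granules you have.

1. Refrigerate the samples, or freeze them if the wait will exceed a day or two. Check the refilled buffer's pH against your method, usually 8.5 for ammonium chloride.
2. Empty the column, wearing gloves and collecting all washings as cadmium waste. Wash the granules briefly with hydrochloric acid (methods use about 1 to 6 M) in a hood, then rinse well.
3. Swirl them in 2% copper sulfate for about five minutes, until the blue fades. Repeat with fresh solution until brown colloidal copper appears, then rinse until clear, keeping them submerged.
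4. Repack under buffer, tapping out gaps. If the bed is short, fill the space with glass wool.
5. Pump buffer for 15 minutes, then inject your top nitrate standard until the peaks stabilise.
6. Compare equimolar nitrate and nitrite standards. You want at least 90% reduction efficiency, preferably 95%.

Then recalibrate and confirm with the reference material. Calibrate daily, and repeat the efficiency pair every ten to fifteen samples.

If efficiency stays low but steady, you can run with fresh bracketing standards, provided the reference material and a spiked saline sample recover properly. Flag those results. If it drifts, keep the filtered samples frozen for the new column, or use vanadium(III) reduction.

Rerun everything measured since Monday lunchtime. Scaling it up is unreliable because efficiency may have varied, and the nitrite share of each peak wasn't affected. In future, switch the column out of line whenever you leave the pump idling.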